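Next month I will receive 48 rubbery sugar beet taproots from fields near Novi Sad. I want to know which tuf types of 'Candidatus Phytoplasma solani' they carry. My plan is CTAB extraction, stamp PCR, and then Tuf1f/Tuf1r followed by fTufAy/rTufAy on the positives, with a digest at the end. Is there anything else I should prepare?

Yes, get fusAF1, fusAF2 and tufBR1 too. Your tuf assay will probably leave close to half of the infected roots with a barely visible band or an empty lane, so on its own it won't type the collection. Repeat each of those extracts with fusAF1/tufBR1 in round one and fusAF2/tufBR1 in round two, which brings back about nine in ten. Then digest all the good products, from whichever assay, with HpaII and TaiI separately, and assign types on 8% polyacrylamide alongside tuf-a, tuf-b and tuf-d references.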